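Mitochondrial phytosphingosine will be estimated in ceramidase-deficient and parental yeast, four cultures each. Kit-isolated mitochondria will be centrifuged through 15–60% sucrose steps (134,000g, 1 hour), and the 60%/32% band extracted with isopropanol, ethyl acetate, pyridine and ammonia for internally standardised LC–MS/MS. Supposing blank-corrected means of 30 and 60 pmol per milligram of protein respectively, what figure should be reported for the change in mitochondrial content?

I start with what the instrument sees, which is phytosphingosine in the collected band, whichever membrane carried it. Chromatography and mass selection distinguish it from other sphingoid bases, and the internal standard corrects for recovery and ion suppression. Could extraction create it from the much larger pool of complex sphingolipids? That would require amide cleavage, for which pyridine and ammonia under ordinary extraction conditions are too mild.

My more serious concern is that other membranes accompany the mitochondria, particularly endoplasmic reticulum, which is tethered to them and houses the yeast ceramidases. If mitochondrial content did not change at all, could those membranes produce this result? In a crude pellet I would worry considerably. Here, though, the sucrose steps leave most light reticulum, Golgi and vacuolar membranes above the collected interface, although some attached reticulum and dense plasma membrane will remain.

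Suppose, as a rough estimate, that contaminants supply 5% of the band's protein. To explain the whole gap of 30 pmol per milligram, they would have to differ between strains by 600 pmol per milligram of their own protein, ten times the parental band's entire concentration. Even at 10% contamination, they would need to differ by 300. That is possible, but free sphingoid bases exchange between membranes fairly readily, so I doubt that so large a change would stay confined to a minor contaminant. More modest carryover would shift the absolute values, and would barely affect the ratio if its content fell in proportion. An organelle marker blot would document that purity is similar in both strains.

I would report a 50% decrease in the ceramidase-deficient strain, from 60 to 30 pmol per milligram of protein. That is a fall of 30 pmol per milligram, measured in gradient-purified mitochondria.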